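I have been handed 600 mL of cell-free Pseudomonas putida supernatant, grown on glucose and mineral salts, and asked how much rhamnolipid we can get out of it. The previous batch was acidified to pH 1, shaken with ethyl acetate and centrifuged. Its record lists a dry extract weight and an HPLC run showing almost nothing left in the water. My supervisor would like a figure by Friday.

A quick report would call that extraction complete, when half the product could be missing. Over 98% can leave the water while much of it apparently lodges in an interphase, a layer between the liquids that is probably protein. Both excess and insufficient acid encourage it, and extracting the water again would gain me almost nothing.

So I will save a starting sample and aim for pH 3.0 with HCl, bringing any overshoot back with NaOH before the solvent goes in. Each 100 mL gets 20 mL of ethyl acetate and 30 minutes at about 250 rpm at room temperature. After centrifuging, I will read both volumes, collect the clear top layer and keep any boundary material.

I need HPLC on the solvent itself, as well as the starting sample and spent water. Concentration times volume gives me the organic mass O, starting mass S and aqueous mass A. I will report O/S as recovery, with (S − A − O)/S as the fraction presumably trapped.

The exact optimum is uncertain, so if a layer persists I will try pH 2, 3, 4 and 5 in triplicate.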